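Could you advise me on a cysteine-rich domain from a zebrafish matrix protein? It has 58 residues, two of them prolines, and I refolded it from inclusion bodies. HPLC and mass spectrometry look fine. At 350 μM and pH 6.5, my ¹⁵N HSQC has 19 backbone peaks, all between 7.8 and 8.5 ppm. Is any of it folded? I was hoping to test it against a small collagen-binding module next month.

What catches my eye is that you have 19 peaks where 55 are expected. A freely disordered chain this short should resolve many more. You may have folded protein in aggregates whose core signals are too broad to see, which neither purity check would normally reveal. Please postpone another refold.

Put your effort into one dilute sample. Take an aliquot to 20 μM, acquire much longer, and search the low contours. Then bring CHAPS up to 10 mM in several additions, maintaining pH 6.5 and the same temperature. Count dispersed and total peaks, stopping once you approach 55. This approach has a small evidence base, so follow particle size by light scattering too.

If the spectrum spreads out, keep your batch, although disulfide pairing needs separate confirmation. If nearly all peaks appear but stay sharp and central, examine disulfides, cofactors and construct ends.

For binding, leave out CHAPS in case it interferes. Label the collagen-binding module, add a slight excess of your domain unlabeled, and watch for signal loss or shifts. Aggregates can be sticky, so include a nonbinding domain and compare affinities of longer constructs with and without yours.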